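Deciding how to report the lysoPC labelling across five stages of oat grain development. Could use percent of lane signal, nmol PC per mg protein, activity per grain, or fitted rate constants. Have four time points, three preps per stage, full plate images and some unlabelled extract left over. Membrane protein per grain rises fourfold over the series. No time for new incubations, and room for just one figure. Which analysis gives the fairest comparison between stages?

I'd plot the initial rate as nmol PC per minute per mg membrane protein, which keeps the fourfold rise in protein from dominating the comparison. Multiply PC's background-corrected fraction of lane signal by the nmol lysoPC in the tube, added plus endogenous, provided recovery was good and similar across stages. Fit a slope to each prep's linear time points, divide by protein, and show all three preps with their mean.

If the leftover extract represents the assayed membranes, use it to measure that endogenous lysoPC, for example by TLC and GC with an internal standard. A pool that changes with stage could dilute your label and mimic a trend. The correction assumes the pools mix. Flag any stage where your dose far exceeded the pool, as that may favour hydrolysis. If you can't measure it, describe the rates as PC formed from added lysoPC.

With an acyl label, check the images for diacylglycerol and count it with PC, its probable source, saying so in the legend. If you supplied no acyl-CoA, both chains may come from lysoPC, so report nmol acyl groups incorporated.

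Add activity per grain as a small second panel, using the same rates multiplied by membrane protein per grain. A halving per mg would still be a doubling per grain, so lead with that panel if your claim concerns the whole grain's capacity.

Percent of lane is best for showing partitioning between products. Rate constants are worth using only if the curves bend too early for a slope and substrate is well below saturation, and four points support only a simple fit.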